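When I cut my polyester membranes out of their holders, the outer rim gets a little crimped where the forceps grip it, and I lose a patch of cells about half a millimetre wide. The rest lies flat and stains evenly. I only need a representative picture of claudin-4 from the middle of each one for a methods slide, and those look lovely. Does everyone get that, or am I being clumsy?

You're not being clumsy. Nearly everyone loses a few cells where the forceps grip, because the membrane is very thin and the cells are sitting right on its surface. Half a millimetre at the rim is a perfectly tidy result, and it has no bearing on a claudin-4 picture from a flat, evenly stained centre. Use the images you have.

It's routine to ignore the outer edge anyway, since the blade disturbs it and cells next to the insert wall often grow a little differently. Staying a millimetre or so clear of the damage is plenty, and you're already well beyond that in the middle.

If you'd ever like to shrink the patch, fix and stain with the membrane still in its holder and cut it out last. Use a fresh pointed scalpel blade, leave a small tab attached until you've taken hold with fine forceps, and then make the final cut. Gripping the same spot each time confines the damage to one place, and lowering the membrane cells up onto a small drop of mountant helps it settle without further handling. For the slide, just pick a typical field and add a scale bar.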